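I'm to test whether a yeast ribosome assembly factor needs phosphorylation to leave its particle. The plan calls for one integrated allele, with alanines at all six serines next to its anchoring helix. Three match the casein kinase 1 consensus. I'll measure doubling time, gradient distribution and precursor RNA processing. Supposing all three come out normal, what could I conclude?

The standard objection is that growth is too blunt a readout, but I'll also be looking directly at retention and processing.

What bothers me is that I'm sampling only the far end of a series of changes and assuming that everything between is milder. That fails whenever a leftover piece holds back the rest, because removing the piece brings activity back. I remember this from beta-spectrin. A fragment lacking the first domain hardly binds its partner, yet trimming one more helix makes binding strong, probably by uncovering the site.

My leftover piece could be the serines that aren't the kinase's main targets. Sitting by the anchor, they may help it hold. With the targets alone gone, the factor would be stuck; with the others gone too, it might slip off. I'd be calling phosphorylation irrelevant on the strength of a protein that had stopped needing it.

So I could conclude only that this mutant functions. A fully substituted cluster can hide a partial mutant's release defect, probably through weakened binding, though the evidence is from a single protein.

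I'll put the consensus triple alanine into the first transformation round, with its overlapping pairs, a triple glutamate and the full mutant. If the triple alanine sticks, I'll compare it with the full mutant using purified kinase. Less phosphate on the healthier protein would suggest a bypass, which I'll test by asking whether it washes off particles at lower salt.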